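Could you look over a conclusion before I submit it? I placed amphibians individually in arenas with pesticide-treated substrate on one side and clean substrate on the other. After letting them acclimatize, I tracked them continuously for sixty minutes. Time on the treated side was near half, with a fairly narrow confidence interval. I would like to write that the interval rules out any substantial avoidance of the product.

Your interval applies to those sixty minutes and sets no limit on later avoidance. Animals can appear indifferent before settling, yet spend most of the day on clean ground. For now, write: "No avoidance was detected in the first hour, which was too short to establish whether the product is avoided."

Then repeat for about 24 hours, using infrared during darkness, and test individual treated-side percentages against 50%. Scoring quarter-hourly is enough, because duration matters far more than frequency. The evidence comes from one toad species, so plot cumulative occupancy and continue if yours has not levelled off.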